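Dear colleague,

A new peak, at about 96 kDa, appears when long-frozen plasma is separated by size. It contains apolipoprotein F that has drifted off low-density lipoprotein during months at −80°C. Anyone measuring only the lipoprotein fractions will underestimate how much was originally bound.

Plant biologists meet a faster change. They give Medicago roots a chitin fragment, and root enzymes chop up about half within ten minutes, making the roots seem less responsive than they are. One case is dissociation and the other digestion, but in each the starting form disappears while we assume it remains. Now to your plan.

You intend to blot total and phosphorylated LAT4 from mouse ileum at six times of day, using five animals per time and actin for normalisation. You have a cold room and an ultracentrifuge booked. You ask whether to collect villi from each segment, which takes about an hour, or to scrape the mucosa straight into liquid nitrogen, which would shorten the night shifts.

Ask what each method leaves in contact with your protein, since reactive mixtures keep changing. Scraping probably crushes cells together with mucus and digestive proteases, which would treat LAT4 much as root enzymes treat chitin. Your full-length band, like the lipoprotein fraction, would hold only what survived, and the rhythm could become unreadable. Our parallels might suggest simply hurrying, but here cleaning the tissue first serves you better.

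Please collect villi. Scraped mucosa can be too degraded for LAT4 blots, whereas in duodenum and jejunum the longer preparation gives usable protein and still reveals daily phosphorylation changes; pilot it first in ileum, whose short length and short villi may yield too little material. Work at 0–4°C, adding protease and phosphatase inhibitors at collection and lysis. Wipe the opened segment gently, and wash pieces three times in 20 mL of calcium- and magnesium-free PBS. Rotate them for 30 minutes with 2 mM EDTA, then invert in fresh PBS. Pellet and rinse the released villi before you sonicate anything.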